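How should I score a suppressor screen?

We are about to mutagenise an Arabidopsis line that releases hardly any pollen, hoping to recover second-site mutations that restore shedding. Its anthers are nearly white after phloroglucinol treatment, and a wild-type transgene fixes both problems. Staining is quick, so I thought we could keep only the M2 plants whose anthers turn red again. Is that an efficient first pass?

Score pollen release directly, and establish why it is low before you mutagenise. Selecting for red assumes that missing lignin seals the anthers. Phloroglucinol largely sees coniferaldehyde residues, however, and white anthers can have normal lignin autofluorescence and opening while their pollen aborts. Your transgene could be correcting two independent defects. If so, you would risk keeping red, sterile plants and discarding pale, fertile suppressors.

Take three or more plants each of mutant and wild type. Examine toluidine blue sections through stages 11 to 13, looking for septum opening at 12, stomium opening at 13 and any late loss of grains. Also soak intact anthers in Alexander stain, which makes cytoplasm purple and leaves aborted walls green.

If pollen is retained by late or failed opening, you have a dehiscence defect, and colour may be a useful secondary score. If anthers open on time with shrivelled contents, you are seeking suppressors of abortion, so confirm hits with Alexander stain. The frequency of such misleading staining is not established, which is why your own line needs checking.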